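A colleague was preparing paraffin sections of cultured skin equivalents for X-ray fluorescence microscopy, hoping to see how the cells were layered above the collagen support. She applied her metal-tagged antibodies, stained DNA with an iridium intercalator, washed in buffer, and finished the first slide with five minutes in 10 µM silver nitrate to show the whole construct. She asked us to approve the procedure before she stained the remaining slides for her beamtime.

The silver step should come out. Applied after an iridium intercalator, silver nitrate can produce flakes containing both metals, even at her low concentration and short exposure. Well-separated emission lines offer no protection, because both elements are physically in the deposit. A flake could be read as a nucleus in the wrong layer, and it would remain in the iridium map if she ignored the silver. A good outline would prove little, since silver stains whole cells even when flakes form.

We recommend this procedure for the remaining slides:

1. Follow antibody incubation with two washes in Tris-buffered saline (TBS).
2. Leave the intercalator on for ten minutes.
3. Give one five-minute TBS wash.
4. Remove salts with a quick dip in doubly distilled water.
5. Let the slides dry overnight at room temperature, then scan.
6. Choose markers that cover both layers, such as pan-cytokeratin, CD44 and fibronectin. Transform each as (intensity − low)/(high − low), where low is its 0.5th percentile and high is its 99.5th.
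7. Clip the values to between zero and one and average the channels that stained well. Use this outline alongside iridium for segmentation.

If she wants conventional morphology too, she can stain the scanned section with hematoxylin and eosin and align the images. Eosin may be paler where scanning was intensive.

Should she scan the first slide, she should overlay silver and iridium to look for shared flakes and calculate the Pearson correlation of their per-cell means. Any unexpected positive correlation needs tracing back to the images.

How severe the problem is, and why it happens, have not been established. Buffer chloride may contribute, but removing it is not a demonstrated cure. If silver is indispensable, she should first stain spares with iridium alone, silver alone and both, rinsing with water before silver and starting near 10 µM. The combination is acceptable only with no flakes and a preserved nuclear pattern.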